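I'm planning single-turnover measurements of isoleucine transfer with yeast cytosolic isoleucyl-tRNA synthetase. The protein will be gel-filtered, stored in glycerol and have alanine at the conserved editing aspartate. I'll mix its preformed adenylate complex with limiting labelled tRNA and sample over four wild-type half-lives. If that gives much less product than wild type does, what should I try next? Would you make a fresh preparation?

I'd look first at the expectation that a protein altered in one activity will keep pace in another. Mutations often have wider effects than their labels admit. One used to identify HIV antibodies against a bare patch in the viral sugar coat also shuts out antibodies to a separate, nearby site. Your editing mutation might similarly affect synthesis, so an unfinished reaction could lead you to discard good protein.

This substitution lowers the yeast enzyme's steady-state aminoacylation about fourfold, for reasons unknown. That is only a warning about transfer, because product release can limit turnover. Transfer itself slows in the Streptomyces griseus mutant but not in the E. coli one, so allow for anything from unchanged to fivefold slower.

With the same preparation, compare background-corrected product at three and forty wild-type half-lives. A ratio, f, near 0.88 would indicate normal speed, whereas 0.5 would indicate threefold slowing. Estimate k = −ln(1 − f)/t using the earlier time, then resample from a quarter to four mutant half-lives and confirm that product levels off.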